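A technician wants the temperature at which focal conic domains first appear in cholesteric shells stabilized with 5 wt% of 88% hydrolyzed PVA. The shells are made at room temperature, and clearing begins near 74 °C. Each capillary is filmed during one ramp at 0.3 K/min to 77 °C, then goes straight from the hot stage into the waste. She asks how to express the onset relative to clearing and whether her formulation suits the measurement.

With this PVA, rupture arises when isotropic shells cool back to cholesteric, so experiments needing that return require at least 98% hydrolysis. Here every reading comes from a first heating, and the samples are discarded hot. It follows that rupture on cooling cannot affect the data.

The domains appear because anchoring turns from tangential toward normal, a change that high hydrolysis would suppress. She should therefore keep her formulation. Subtracting the clearing onset, Tc, from the domain onset, Tt, and scaling by Tc gives (Tt − Tc)/Tc. Using kelvin, she should expect roughly −0.004.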